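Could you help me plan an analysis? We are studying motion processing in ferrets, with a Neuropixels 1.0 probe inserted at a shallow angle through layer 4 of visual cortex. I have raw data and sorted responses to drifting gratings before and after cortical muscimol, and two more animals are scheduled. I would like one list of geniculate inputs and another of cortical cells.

Select inputs by their multichannel waveform and by firing that persists where cortex has gone quiet. Requiring an unchanged rate could empty your input list, since geniculate axons may keep only about a fifth of their activity under cortical muscimol.

First, restore clusters discarded just for being small, multipeaked, widespread or automatically labeled multiunit. Average up to 50,000 raw spikes each, correct the channel sampling offsets, and view several milliseconds with the scale clipped near 5 µV. You want a brief spike followed by a second peak that exceeds 1 ms and covers more than 10 channels.

Next, divide each unit's post-drug rate by its baseline, using only stable waveforms in nearly silenced stretches of cortex. Units with that second peak and clearly more retained firing than their neighbors are putative inputs. Leave conflicting cases off both lists, because no cutoff is validated.

In the remaining ferrets, follow muscimol with geniculate tetrodotoxin, which should eliminate the leftover spikes. The mouse dose, 100 nL at 100 µM, may need adapting. Results elsewhere are mixed, so let this test show whether the pattern holds for you.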